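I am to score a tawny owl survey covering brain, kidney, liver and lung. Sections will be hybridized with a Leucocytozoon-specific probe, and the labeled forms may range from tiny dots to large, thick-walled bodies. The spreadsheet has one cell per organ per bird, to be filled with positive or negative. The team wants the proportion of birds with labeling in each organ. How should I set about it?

Thick-walled bodies in tawny owl brain and kidney ring a bell. In a handful of birds with lineage lSTAL5, what resembles a megalomeront can be a group of apparent meronts inside a vessel, with the vessel wall imitating a capsule. If I were naming stages and saw no central body, I would need a smooth muscle actin stain, a look for vascular features and more levels.

But my spreadsheet only asks whether an organ labels. A megalomeront and an intravascular cluster are both Leucocytozoon, and either makes that cell positive. The probe identifies the parasite without identifying its stage, and that is all this survey requires. No result from those extra sections could change an entry.

So I'll include a known positive section and a negative control in each run, repeat any run whose controls fail, and search every section systematically for specific signal. For each organ, I'll divide the positive birds by the birds with a readable section and give a confidence interval. I'll score them as planned, with no extra stains.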